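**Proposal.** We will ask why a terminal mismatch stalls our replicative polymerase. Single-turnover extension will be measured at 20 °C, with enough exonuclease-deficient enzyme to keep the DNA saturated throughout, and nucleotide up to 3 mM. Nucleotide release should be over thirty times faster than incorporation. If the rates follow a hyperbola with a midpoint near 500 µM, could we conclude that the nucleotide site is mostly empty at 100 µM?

**Review.** Many readers will ask whether the polymerase simply falls off mismatched DNA, but saturating enzyme answers that.

My concern is that the conclusion comes from a model whose structure is taken for granted. Whatever such a model lacks gets folded into its fitted values, often invisibly. Motor-learning models that forbid noise to change still reproduce average performance, while probably mistaking some variability in planning a reach for variability in carrying it out.

This proposal forbids nucleotide to do anything except occupy the active site. If it also hastens a later step, half-maximal rate will come after half-maximal occupancy. You would infer that about a sixth of the sites are filled when half or more might be, and blame poor binding for a stall that lies largely in chemistry.

So the conclusion would not follow. In slow mismatch extension, a well-defined midpoint can exceed the net Kd about four- to thirteenfold despite rapid release. A weak second nucleotide site is a possible explanation, though it rests on fitting for one enzyme and mismatch. Please add an equilibrium titration with a validated fingers-domain reporter and a dideoxy primer, beginning well under 100 µM. Include stopped-flow with both primers, since removing the hydroxyl can change the kinetics, and reconcile these with product formation in a global fit. With quench data alone, report a Km and drop the claim about occupancy.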